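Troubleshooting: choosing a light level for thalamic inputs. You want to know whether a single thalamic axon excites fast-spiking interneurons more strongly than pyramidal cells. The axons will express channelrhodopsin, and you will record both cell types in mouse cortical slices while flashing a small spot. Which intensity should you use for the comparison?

Most people dim the spot until failures are frequent. At mouse mossy fiber to Golgi cell synapses, this gives undersized, delayed currents, although labs' findings conflict, so test your synapses. Find each input's recruitment plateau. For both cell types, interleave 80–100 trials each of no light, threshold and plateau, scoring one 10–15 ms window. If small, late events are no commoner with light, narrow the window and recompute. Keep minimal stimulation if threshold and plateau successes are equally large, and otherwise compare the cell types on the plateau.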